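The biggest colonies on a yeast editing plate are poor picks when the CRISPR plasmid has two GAL1 promoters. The copies probably recombine, deleting editing machinery but leaving the marker, so those cells grow without the expense of cutting and repair.

Mammalian cells given an editor with polyethylenimine can show a related decline. Even a permanent, harmless edit becomes rarer over passages, probably because edited cells absorbed the most toxic reagent and lag. In both cases, growth favours cells that have avoided a cost.

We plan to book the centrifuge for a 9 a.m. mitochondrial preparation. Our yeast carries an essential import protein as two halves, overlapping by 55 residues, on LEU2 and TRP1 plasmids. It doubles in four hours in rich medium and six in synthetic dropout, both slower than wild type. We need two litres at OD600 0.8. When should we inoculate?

The timing depends on the medium. The overlap, like the paired promoters, probably offers an exit by recombination, and split cells, like the heavily dosed ones, then lose ground. A schedule built on rich medium risks an understated import defect, since full-length protein can return overnight despite both halves being essential. Unlike the editing plasmid's single marker, our two probably help, by excluding recombinants that drop a plasmid.

1. Omit leucine and tryptophan from all plates, starters and main cultures.
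2. Allow six hours × log2(target OD/starting OD) for each stage.
3. Inoculate at OD600 0.05 at 9 a.m. the previous day, allowing four doublings.
4. For more cells, increase the volume.
5. Immunoblot every preparation, and discard any with full-length protein.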